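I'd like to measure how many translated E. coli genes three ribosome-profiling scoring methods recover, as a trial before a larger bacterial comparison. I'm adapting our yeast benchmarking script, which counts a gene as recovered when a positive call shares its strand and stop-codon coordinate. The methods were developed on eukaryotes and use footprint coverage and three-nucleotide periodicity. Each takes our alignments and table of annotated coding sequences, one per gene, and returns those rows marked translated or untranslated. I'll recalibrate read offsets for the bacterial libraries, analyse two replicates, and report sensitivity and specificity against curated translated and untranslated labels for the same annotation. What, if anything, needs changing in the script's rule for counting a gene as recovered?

The rule registers whether a positive call has the same strand and stop coordinate as a labelled gene. It would mislead if one gene could be credited with another's call, or if a correct call could fail to match its own gene.

The first concern is alternative starts. When methods discover open reading frames themselves, a call on a short internal product can share a stop with the full-length gene and earn it undeserved credit. Here, however, the methods only label supplied rows, with one coding sequence per gene. They cannot propose another start, so strand and stop simply identify the row.

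Compact bacterial genomes raise the question of overlaps. Neighbours overlapping in different frames or on opposite strands still have different identifiers. A collision would require two separately annotated genes nested in the same frame, and with alternative products already reduced to one row per gene, a few such exceptions among roughly 4,300 genes would not materially affect the comparison.

In the other direction, correct calls could be missed if files disagreed about coordinate numbering or inclusion of the stop codon. But the calls are the input rows returned, and the curated labels refer to the same annotation, so the coordinates have a common source. That also covers frameshifted genes and recoded stops, whose rows keep their annotated ends however they are scored. Untranslated genes are identified in the same way, so the matching serves specificity as well as sensitivity.

There remains the signal itself. Footprints from an overlapping neighbour could make a silent gene look translated, while weak bacterial periodicity could hide a translated one even after offsets are recalibrated. Those would be real errors by the methods on these libraries. The script would correctly count them as false positives and false negatives, which is what the trial is meant to measure.

Nothing in the counting rule needs changing. Keep the match on strand and stop-codon coordinate, and run the trial as planned.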